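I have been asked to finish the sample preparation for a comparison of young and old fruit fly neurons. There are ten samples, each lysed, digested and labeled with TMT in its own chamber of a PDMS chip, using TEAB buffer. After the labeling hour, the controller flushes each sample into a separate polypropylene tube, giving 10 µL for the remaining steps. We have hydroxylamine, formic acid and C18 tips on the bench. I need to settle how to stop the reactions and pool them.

The chip makes me pause, because hydroxylamine followed by formic acid can cause bubbling and darkening inside PDMS. If those additions happened in the chambers, I would quench with Tris for an hour. But my samples are already in polypropylene by then, so neither reagent touches the chip, and the standard quench is appropriate. I will add 0.5 µL of 5% hydroxylamine to each tube, mix, and wait 15 minutes at room temperature. Then I will acidify with formic acid, combine the ten samples and desalt on C18.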